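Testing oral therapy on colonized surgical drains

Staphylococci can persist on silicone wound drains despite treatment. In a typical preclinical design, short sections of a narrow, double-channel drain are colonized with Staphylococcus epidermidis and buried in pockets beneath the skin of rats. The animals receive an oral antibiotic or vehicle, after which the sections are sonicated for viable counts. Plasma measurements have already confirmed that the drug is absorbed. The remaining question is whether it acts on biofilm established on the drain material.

The sections should be opened lengthwise before they are colonized and implanted with the exposed channels facing down on the tissue. Leaving them whole seems more realistic, but a buried length of drain, like a buried catheter, has no flow. Tissue and immune cells obstruct its channels and probably limit entry of the drug. Sonication later releases the protected bacteria, bringing treated counts closer to control counts and sometimes concealing the entire effect.

1. Cut uniform sections 0.5 to 1 cm long and split them along a plane that passes through both channels. Inspect each one, because a channel left closed can still shelter bacteria.
2. Condition the sections overnight in serum. Expose them to about 10⁶ cells/mL for 90 minutes at 37°C, rinse, and culture extras to verify consistent adhesion.
3. Insert each section with its grooves directly against the floor of the pocket, in treated and control rats alike. Correct any that have rolled over or overlap before closing the wound.
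4. Begin dosing once counts in untreated rats have reached a plateau. The usual estimate of three days derives from immunosuppressed mice and may not transfer. Sample one group at this point so that killing can be distinguished from growth inhibition.
5. At removal, note each section's orientation and any tissue in its grooves. Average log10 CFU for each rat, then subtract the treated group mean from the vehicle group mean. Confirm the result in an independent run.

Evidence for the size of the benefit is limited, so precede the main experiment with a small pilot using an antibiotic expected to work. If it fails, compare whole and split sections before attributing the failure to biofilm tolerance.

A reduction on split sections demonstrates activity against biofilm in contact with tissue. It does not establish that oral treatment would clear the interior of an intact drain.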